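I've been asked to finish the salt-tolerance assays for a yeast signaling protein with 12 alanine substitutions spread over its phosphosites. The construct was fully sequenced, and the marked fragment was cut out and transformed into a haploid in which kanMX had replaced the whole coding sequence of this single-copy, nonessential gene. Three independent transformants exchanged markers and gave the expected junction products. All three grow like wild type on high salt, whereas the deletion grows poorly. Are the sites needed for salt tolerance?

Could these strains have dropped some alanines on the way in? That is a concern when the recipient also holds a wild-type copy, as a heterozygous diploid does, because recombination or repair can restore the original codons. My recipient was a haploid lacking the whole coding sequence, so there was nothing to copy them from.

The sequenced construct, correct junctions and agreement among transformants support the usual reading, and I have no reason to rebuild on a plasmid. I'll finish the assays and report that phosphorylation at these 12 sites is unnecessary for growth at the salt concentrations tested.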